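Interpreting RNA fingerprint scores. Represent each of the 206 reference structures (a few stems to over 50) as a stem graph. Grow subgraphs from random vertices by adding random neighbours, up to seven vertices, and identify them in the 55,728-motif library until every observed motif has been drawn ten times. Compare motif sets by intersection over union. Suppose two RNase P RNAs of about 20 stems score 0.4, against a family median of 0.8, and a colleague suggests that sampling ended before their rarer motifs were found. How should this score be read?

Read the 0.4 as a real difference between the two stem graphs, which share much less topology than a typical RNase P pair.

Random growth does draw some motifs less often than others, but the stopping rule leaves little room for missing them. By the time the rarest observed motif has appeared ten times, one of comparable probability has roughly an e⁻¹⁰ chance, or 1 in 20,000, of remaining unseen. A few much rarer motifs could escape. However, lowering a score from 0.8 to 0.4 would require losing roughly a third of each fingerprint independently, or half of one. With that many still undiscovered, new motifs would keep appearing and prolong the run. The family median also comes from the same sampling procedure.

A modest structural change can easily produce this score, because each stem belongs to many subgraphs, so adding a few stems or altering a pseudoknot changes many motifs at once. Compare the two annotated structures to locate the stems and connections that differ.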